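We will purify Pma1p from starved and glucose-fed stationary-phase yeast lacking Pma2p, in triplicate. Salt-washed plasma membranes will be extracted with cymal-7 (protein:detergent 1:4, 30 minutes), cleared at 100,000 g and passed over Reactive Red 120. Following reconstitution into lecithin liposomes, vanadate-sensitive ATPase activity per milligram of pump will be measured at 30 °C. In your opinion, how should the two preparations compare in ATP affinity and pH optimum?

I start in the cell, where glucose triggers phosphorylation of Pma1p's C-terminal tail and relieves autoinhibition. Without Pma2p, I have essentially one isoform to follow. During harvest and lysis, the activated pump could lose its phosphates, or proteases could clip the basal pump's tail and activate it. Either would narrow the difference, but keeping glucose present until lysis and working cold with inhibitors should limit both.

Salt washing removes peripheral proteins, and then cymal-7 replaces much of the surrounding lipid. Could that release autoinhibition? To erase the comparison, it would have to activate most of the basal pumps and leave them activated after its removal. That seems unlikely for a brief extraction with a mild maltoside. The tail stays attached, its phosphorylation is unchanged, and I measure activity back in a bilayer. Comparing kinetics with the starting membranes would reveal any drift.

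Some pump stays in the pellet or on the dye resin, but I see no reason for these steps to select a rare, atypical form. After reconstitution, pumps with their ATP sites facing inward are silent. These losses affect yield or activity per milligram, while leaving affinity and pH optimum largely alone. Vanadate sensitivity then picks out the pump, provided I use enough to inhibit the less sensitive basal form fully.

I expect the two states to survive purification. The glucose-fed preparation should have higher apparent ATP affinity, with a Km of roughly 0.5–1.5 mM against 2–4 mM for the starved one. Its pH optimum should be nearer neutral, roughly 6.5 against 5.5–6.0, and its specific activity should be several times higher near neutral pH.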